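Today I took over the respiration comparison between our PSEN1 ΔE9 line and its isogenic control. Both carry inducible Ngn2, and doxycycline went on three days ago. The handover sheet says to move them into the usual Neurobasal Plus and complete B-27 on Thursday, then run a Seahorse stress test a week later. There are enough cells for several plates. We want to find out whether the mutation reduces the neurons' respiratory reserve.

Thursday is day 5, and that feed matters most. Complete B-27 brings catalase, superoxide dismutase, glutathione and vitamin E, which could shelter the mutants enough to give me a false negative. As doxycycline comes off, both lines will instead get 2% B-27 minus antioxidants, refreshed every three days. That is my primary comparison. The other additives stay, including 200 µM ascorbate.

I also need day-20 plates. We did not co-induce miR-9/9* and miR-124, which can reveal the loss by day 12, so seeing nothing next week would settle nothing.

At both ages I will inject 1 µM oligomycin, FCCP titrated around 0.5 µM, and 0.5 µM rotenone/antimycin A. I will subtract the final rate throughout, then divide maximal by basal respiration. I also want nuclear counts, maturation staining and the CellROX-positive fraction.

Other groups get inconsistent results, and antioxidants are only the probable explanation, so I will keep complete-B-27 wells to check for myself. Any shortfall gets written up as vulnerability under reduced antioxidant support.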